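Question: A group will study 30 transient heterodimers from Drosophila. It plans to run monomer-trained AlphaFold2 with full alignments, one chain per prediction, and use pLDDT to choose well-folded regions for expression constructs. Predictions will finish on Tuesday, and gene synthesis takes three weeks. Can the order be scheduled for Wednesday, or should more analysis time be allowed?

Model answer: A commitment rests on a predictor's own confidence, which can mislead when it must distinguish roughly right arrangements of parts from wrong ones. In docked heterodimers, interface energy after constrained relaxation can do that better, probably because misdocked chains barely touch. Reports are mixed, so that choice of score needs checking against solved complexes.

The problem requires a predicted pose between two chains, however, and each prediction here contains only one. There is no docking to misjudge and no cross-interface energy to calculate. Local structure is what pLDDT is designed to assess. The group should choose domains with pLDDT mostly above 70, place boundaries outside secondary structure elements, and order on Wednesday.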